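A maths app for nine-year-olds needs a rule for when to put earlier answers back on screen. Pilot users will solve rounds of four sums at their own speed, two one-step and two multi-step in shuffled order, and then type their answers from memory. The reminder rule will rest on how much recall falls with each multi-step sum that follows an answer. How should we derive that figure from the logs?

Give each answer's own sum length a term, because children this age recall long-sum answers worse. Write

recall = position baseline − cL − fD,

where L is 1 for a long sum and 0 otherwise, D counts later long sums, and c and f are their costs, assumed to add.

Every round has two long sums, so at first position L = 2 − D. Substituting gives

recall = constant − (f − c)D.

The raw decline there is f − c, which understates forgetting despite shuffling. Fit position, L and D together across all positions, and base the reminders on f.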